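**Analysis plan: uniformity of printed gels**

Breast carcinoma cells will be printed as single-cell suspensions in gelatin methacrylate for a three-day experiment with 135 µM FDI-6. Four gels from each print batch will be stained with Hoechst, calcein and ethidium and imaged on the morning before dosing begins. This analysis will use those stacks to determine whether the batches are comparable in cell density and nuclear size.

These gels are imaged before any drug is added. Nuclear counts become unreliable when treatment fragments nuclei or removes their staining, and cells must then be defined by their bodies. The cells measured here have had no such exposure, so one nucleus can stand for one cell.

We will segment Hoechst-stained nuclei in three dimensions, separate touching objects, and divide the count by the imaged volume. Density and median nuclear size will be calculated for each gel. Batches will be compared using the mean and spread of those values.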